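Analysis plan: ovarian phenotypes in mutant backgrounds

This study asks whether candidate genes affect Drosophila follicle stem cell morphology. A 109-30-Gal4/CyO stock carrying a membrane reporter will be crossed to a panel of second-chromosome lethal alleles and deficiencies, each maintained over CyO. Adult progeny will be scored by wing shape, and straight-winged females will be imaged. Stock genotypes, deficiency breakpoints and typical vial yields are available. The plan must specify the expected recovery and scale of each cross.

Treat 109-30-Gal4 as a *sickie* (*sick*) mutant chromosome, and check the panel for lesions in that gene before assigning vials. The driver is inserted in *sick* and does not complement the lethal allele sick^NP0608. That pairing has an expected straight-winged yield of about zero. Applying one third throughout could therefore commit us to genotypes we cannot collect.

Other *sick* alleles and deficiencies removing the gene will be flagged as at risk. Each needs its own test, because the known failure concerns a single allele.

Every untested pairing will be piloted, with f estimated as straight-winged adults divided by all adults. Where none appear among n, we will report an approximate 95% upper limit of 3/n. Only surviving classes will be expanded, using 2N/(Af) vials for N females at A adults per vial.

Lethal pairings will be replaced by RNAi restricted with temperature-sensitive Gal80 or marked clones. All imaging controls will carry the driver, since *sick* acts in follicle stem cells and carriers already have one impaired copy.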